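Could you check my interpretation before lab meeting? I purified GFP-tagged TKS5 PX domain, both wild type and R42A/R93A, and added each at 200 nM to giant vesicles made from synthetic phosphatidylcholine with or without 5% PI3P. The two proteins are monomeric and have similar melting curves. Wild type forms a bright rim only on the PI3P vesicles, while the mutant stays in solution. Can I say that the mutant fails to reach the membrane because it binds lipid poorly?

Yes. That reading becomes unsafe when a membrane also carries a protein partner. In cells, R42A removes detectable lipid binding but mostly spares endosomal recruitment, whereas R93A mostly spares lipid binding but abolishes MT1-MMP association and recruitment. A cellular claim therefore needs single mutants tested for partner association.

Your vesicles contain only synthetic lipids, so there is no partner to lose. Measure background-subtracted rim intensity across independent preparations, compare it with the PI3P-free controls, and report that the double substitution impairs PI3P-dependent binding to these vesicles.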